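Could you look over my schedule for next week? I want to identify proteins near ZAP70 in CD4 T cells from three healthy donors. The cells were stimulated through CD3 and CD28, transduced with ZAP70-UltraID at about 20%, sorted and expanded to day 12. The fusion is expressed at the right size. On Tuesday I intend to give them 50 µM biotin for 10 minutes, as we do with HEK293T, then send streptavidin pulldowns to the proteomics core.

Move the biotin addition to Monday evening and raise it to 500 µM, allowing 16 hours at 37°C. In expanded donor T cells, your HEK293T pulse may tag nothing detectable despite good expression, leaving the core to identify background. Use your regular medium throughout, as withdrawing biotin beforehand can provoke stress and inflammatory responses.

Before committing all three donors, do a small trial:

1. Test 50 and 500 µM from an aqueous stock, each for 2 and 16 hours.
2. Include untransduced cells and a size-matched inert UltraID fusion at the same activation stage, with a no-added-biotin sample for every population.
3. Wash well before lysis, because leftover biotin blocks the beads.
4. Blot with streptavidin. Adopt the mildest condition giving clear signal over the unsupplemented lane and bands unlike those of the inert fusion.
5. Verify that it leaves survival, CD69 and cytokine output unaltered.

The overnight recipe has a narrow evidence base, so ZAP70 may need less. In the final data, look for known partners such as CD3 zeta and for agreement between repeats.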